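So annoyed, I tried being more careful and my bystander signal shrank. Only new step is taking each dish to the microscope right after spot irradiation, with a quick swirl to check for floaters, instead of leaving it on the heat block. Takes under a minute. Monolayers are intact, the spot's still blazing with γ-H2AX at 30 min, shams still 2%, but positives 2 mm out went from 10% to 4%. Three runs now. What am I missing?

The swirl is my best bet. In still medium, messengers such as ATP build up in the unstirred layer above the cells, and neighbours appear to relay and regenerate the signal, taking it further than diffusion alone would. Even a quick swirl probably dilutes them into the whole dish and weakens that relay, so distant cells get less damage. Direct damage and shams would be largely unchanged, just as you see. Carrying the dish can stir it too.

Less likely is cooling off the heat block, which could slow early signalling, although under a minute gives it little time.

To separate them, run three conditions on the same day, in duplicate with matched shams: left untouched on the block, swirled on the block, and carried gently to the microscope and back without swirling. Fix at 30 minutes and score blind. If untouched dishes return to 10% and those swirled on the block stay near 4%, it is mixing. If only the trip hurts, suspect cooling and use a warmed carrier. If even untouched dishes stay low, something else changed at the same time, so check passage, confluence and serum lot.

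For routine runs, leave dishes undisturbed until fixation and check for floaters before irradiating and at the end. Score several distances too, including on your existing samples, since mixing should shorten the signal's reach. If it does, that suggests part of the signal travels through the medium, so keep those three runs, labelled as probable underestimates. Subtracting shams cannot correct them, because shams have no bystander signal to lose.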